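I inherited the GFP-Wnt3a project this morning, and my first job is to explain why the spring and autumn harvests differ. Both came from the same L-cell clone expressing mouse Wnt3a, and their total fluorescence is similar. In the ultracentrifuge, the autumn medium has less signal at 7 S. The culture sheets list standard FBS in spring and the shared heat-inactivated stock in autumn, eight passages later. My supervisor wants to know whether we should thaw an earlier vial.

The usual response would be to blame passage number and restart the line, but that treats the two sera as equivalent sources of afamin. Heating at 56 °C reduces serum's capacity to form the 7 S Wnt3a–afamin complex. Younger cells in the autumn serum would probably still give mostly high-molecular-weight material.

I can't separate heating from lot or passage using these two harvests. I'll therefore split today's cells among three media made from one bottle: unheated, heated, and heated with purified afamin. I'll spin the harvests without concentrating them or adding detergent, fit c(s), and correct for viscosity and density. Then I'll compare the area fraction near 7.0 S with that of the 9.6 S peak and beyond. If unheated serum and added afamin both restore the complex, the clone can stay.

I shouldn't expect the large species to vanish, since about half the signal belongs there anyway. They seem to retain activity and come apart with Wnt-binding proteins, so I'll test reporter response per background-subtracted fluorescence before discarding anything.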